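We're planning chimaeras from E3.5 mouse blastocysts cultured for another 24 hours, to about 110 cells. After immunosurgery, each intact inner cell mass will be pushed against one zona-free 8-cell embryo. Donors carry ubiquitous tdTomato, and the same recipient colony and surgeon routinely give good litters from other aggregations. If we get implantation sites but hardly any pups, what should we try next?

Most people would suspect the transfers, but your other litters argue against that.

I would look at the moment of contact, because you are treating a tissue with a front and a back as though it were uniform. If it has to be enclosed and its epithelial side is left exposed, that side tends to remain outermost. This is probably because polarised epithelia cannot overgrow each other.

Your extra day of culture gives the donors such a side, the primitive endoderm. Whenever it points away from the host, it stays where trophectoderm should form. Those embryos implant but don't reach term, so more transfers would just consume more animals.

Put the endoderm face on the blastomeres and leave the epiblast pointing outward, even though the reverse seems better for mixing. Your tdTomato cannot distinguish them, so bring in a reporter such as Pdgfra-H2B-GFP. Keep the partners separate in M2 with 300 µg/ml phytohaemagglutinin until you have turned the green layer towards the host, then press them gently together. Rinse and recheck in KSOM. If you can't obtain a reporter, skip the extra day and use E3.5 inner cell masses, which need no orienting.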